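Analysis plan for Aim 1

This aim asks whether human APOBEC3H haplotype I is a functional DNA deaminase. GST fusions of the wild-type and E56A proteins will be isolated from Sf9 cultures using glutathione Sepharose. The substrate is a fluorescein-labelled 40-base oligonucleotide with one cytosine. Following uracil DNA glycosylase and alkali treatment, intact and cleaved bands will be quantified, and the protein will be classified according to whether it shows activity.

Conventionally, classification would rest on eluted protein, but releasing this fusion from the resin can abolish detectable activity and produce a false negative. The primary measurement will therefore come from protein still attached to beads, assayed directly after the last wash.

The endpoint will be cleaved/(cleaved + intact) signal, corrected for background. Activity will be declared when product depends on glycosylase and is absent with an equal amount of E56A. Because the elution loss is poorly characterised, protein-matched eluate will be examined as a secondary sample. A negative eluate will never be scored as an inactive enzyme.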